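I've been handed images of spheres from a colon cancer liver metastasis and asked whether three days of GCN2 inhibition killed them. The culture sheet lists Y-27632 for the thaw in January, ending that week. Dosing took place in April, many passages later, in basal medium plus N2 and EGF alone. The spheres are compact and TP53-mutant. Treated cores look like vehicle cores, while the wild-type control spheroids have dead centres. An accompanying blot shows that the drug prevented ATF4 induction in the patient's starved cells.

Y-27632 was stopped months before dosing. Had it been in the wells, I'd repeat with and without it, since it can conceal core killing, and conflicting results between labs make that worth checking firsthand. Here it is long gone, so I'll do the ordinary background-corrected comparison against vehicle and, if the numbers agree with the images, report no detectable killing. That would fit the apparent need for working TP53. The blot establishes drug activity. I won't add glutamine starvation, which compact spheres don't need and which can push the response either way.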